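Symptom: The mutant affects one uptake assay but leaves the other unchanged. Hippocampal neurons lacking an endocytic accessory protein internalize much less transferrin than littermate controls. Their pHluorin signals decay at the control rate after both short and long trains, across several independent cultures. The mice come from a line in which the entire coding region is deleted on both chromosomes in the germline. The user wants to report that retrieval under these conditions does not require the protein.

Report it as planned. This pattern misleads when gradual depletion leaves protein behind. With clathrin, a remaining quarter supports retrieval but little transferrin uptake, and retrieval only collapses near an eighth, even at body temperature. Such experiments need both readouts plotted against residual protein, particularly as laboratories disagree and the threshold needs checking locally.

These neurons, however, have no coding sequence and never made the protein, so no leftover supply can be sustaining retrieval. A depletion series would add nothing. Compare decay rates with littermates as usual, and state the stimulation conditions tested.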